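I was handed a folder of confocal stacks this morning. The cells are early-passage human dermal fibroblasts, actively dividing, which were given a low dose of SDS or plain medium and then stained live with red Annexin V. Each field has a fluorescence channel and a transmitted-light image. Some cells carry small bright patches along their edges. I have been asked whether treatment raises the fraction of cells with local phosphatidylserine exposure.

Before counting, I should ask whether a normal structure could explain these patches. In budding yeast one could, because bud scars bind Annexin V even in untreated cultures. There I would add Calcofluor white, leave out patches on chitin rings and retain those on chitin spots.

These are human fibroblasts, though. They have no chitin wall and no bud scars, so there is nothing for that correction to remove. Replicatively senescent fibroblasts can show spots without deliberate injury, but these cultures are young and dividing, and the plain-medium sample will give me their baseline. The channels I have are sufficient.

I will therefore do the ordinary count. I will hide the sample names, set one intensity threshold for all fields, and work out 100 × (cells with any patch) / (all cells scored). Ruptured cells and cells stained all over go in their own column. Then I will compare SDS with plain medium across the replicate cultures and report the result as local phosphatidylserine exposure at the time of staining.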